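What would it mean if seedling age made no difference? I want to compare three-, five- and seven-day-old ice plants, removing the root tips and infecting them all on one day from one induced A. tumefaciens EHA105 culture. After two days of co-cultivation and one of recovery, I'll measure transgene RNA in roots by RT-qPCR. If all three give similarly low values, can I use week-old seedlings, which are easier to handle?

Best answer: Variation between inocula is the first thing people will raise, but your shared culture takes care of it. Ask instead whether the tissue you measure could reveal a difference. You've picked the wounded part, and a wound can boost transformation without being transformed itself. It may be that the bacteria respond to the injury but succeed only in susceptible organs, though this hasn't been demonstrated.

With EHA105, young ice plant seedlings stain for GUS mainly in their cotyledons, and roots show nothing. Three low values would probably just be three readings near the detection limit. They would also hide a large effect: expect about four fifths of seedlings to express when infected at three or five days, but only about one in eight at seven days, and then only in the hypocotyl. You would adopt the worst age believing it equal to the best.

For routine work, infect at three days, keep removing the tips, and harvest cotyledons. Blot and freeze them immediately after the recovery day, without hypocotyls or roots, and run a plant reference with no-RT and plasmid controls. If you still want to compare ages, stain whole seedlings of each with intron-containing GUS and score the organs separately. Then make your RNA comparison on equal masses of cotyledon, where the advantage of the younger seedlings should be visible.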